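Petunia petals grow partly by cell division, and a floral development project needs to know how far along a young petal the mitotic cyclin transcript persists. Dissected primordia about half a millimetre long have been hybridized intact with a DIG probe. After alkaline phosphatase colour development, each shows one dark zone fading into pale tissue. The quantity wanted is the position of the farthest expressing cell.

The observed limit is the maximum position among detected cells. Missing cells can only lower that maximum, and colour reactions can overlook precisely the solitary outliers that set it. Averaging more petals preserves this bias.

So increase sensitivity. Detect DIG with peroxidase-linked antibodies and fluorescent tyramide, keeping sense controls clean. Outline walls with 1% Calcofluor White in ClearSee for two days, then search complete confocal stacks for the farthest cell containing granular signal. This reasoning extends sparse evidence from leaves, so compare both detections on matched petals.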